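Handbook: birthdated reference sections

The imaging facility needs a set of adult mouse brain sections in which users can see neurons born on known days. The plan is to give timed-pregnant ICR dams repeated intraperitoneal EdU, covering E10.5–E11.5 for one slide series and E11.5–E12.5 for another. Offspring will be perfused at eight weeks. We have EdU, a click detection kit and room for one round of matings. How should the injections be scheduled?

A hasty plan would use one timetable for both days and could end with almost no brains for the second series. In ICR mice, injections every four hours across E10.5–E11.5 let somewhat more than half of the pups reach adulthood. Frequent injections a day later, probably at that same spacing, leave almost all stillborn or abandoned. You may see no sign of this until delivery, about a week afterward.

1. Count noon on the day of the plug as E0.5. The two schedules belong to adjacent days, so staging must be consistent.
2. Assign separate dams to each series. Each mother then carries only one day's injections, and each slide represents one window.
3. For E11.5–E12.5, give four intraperitoneal injections of 15 mg/kg each, six hours apart. This is the step that matters most. Fewer injections at the same dose mean less drug and less handling, while repeated pulses still label several times more neurons in the newborn subplate than one pulse at E12.5.
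4. For E10.5–E11.5, give six injections of 15 mg/kg each, four hours apart. A pulse marks only cells copying DNA within a few hours, and close spacing is workable on this day.
5. Breed extra animals for that earlier series, because you should expect to lose roughly two pups in five.
6. Write the injection schedule on each slide box, so that users know how the labeling was obtained.

Is this sure to work? You can rely on the four-injection schedule to be a workable route to labeled adults. Its survival rate isn't established, so do not promise a fixed number of brains per dam. Nor should you assume that it catches every cell, so describe the slides as showing neurons labeled during the window. Book the later dams for four injections and the earlier dams for six.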